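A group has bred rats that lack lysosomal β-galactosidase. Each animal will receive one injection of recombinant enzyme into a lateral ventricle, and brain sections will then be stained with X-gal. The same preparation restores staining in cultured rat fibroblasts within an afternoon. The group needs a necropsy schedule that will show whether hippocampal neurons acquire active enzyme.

A neuron turns blue only after enzyme has left the ventricle, crossed tissue and accumulated inside it. Fibroblast uptake skips the crossing, while fluid turnover and bulk brain measurements say nothing about neuronal accumulation. All three therefore suggest too short a wait. In mice, expect mainly perivascular staining on the first day and neuronal staining at about two days.

Now consider loss. With intracellular half-life H, the fraction of internalized activity left after time t is 2^(−t/H). The fibroblast value of roughly nine days leaves about three quarters after four days, although neurons may differ. Waiting probably costs a little signal, whereas hurrying can cost all of it.

It follows that collection should start at 48 hours. The mouse evidence is thin and may not transfer, so pilot the rats at 48, 72 and 96 hours. Score neuronal layers separately from vessels, against wild-type and untreated deficient sections, and adopt a time when neurons clearly stain. If only vessels are blue, extend the schedule before concluding that delivery failed.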